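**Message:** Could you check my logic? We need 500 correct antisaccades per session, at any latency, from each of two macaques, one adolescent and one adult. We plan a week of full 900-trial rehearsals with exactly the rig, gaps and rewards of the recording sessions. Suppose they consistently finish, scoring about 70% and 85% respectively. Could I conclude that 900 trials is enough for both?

**Reply:** Most people would ask about late-session fatigue, but full-length rehearsals already include it.

What makes me pause is one percentage standing for several kinds of failure, since that hides their causes. Antisaccade accuracy folds together lapses, response timing and capture, which in macaque gap tasks peaks about 100 ms after the cue. That picture varies among labs, so check accuracy against cue-to-saccade time if you ever want to explain the difference between your animals.

For scheduling, though, each error costs one trial whatever produced it. Capture may well be occurring, but with identical conditions its cost is already in your percentages.

So yes, use the plain averages. You would expect about 630 correct trials from the adolescent and 765 from the adult. Both comfortably exceed 500, and you can book the 900-trial sessions.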